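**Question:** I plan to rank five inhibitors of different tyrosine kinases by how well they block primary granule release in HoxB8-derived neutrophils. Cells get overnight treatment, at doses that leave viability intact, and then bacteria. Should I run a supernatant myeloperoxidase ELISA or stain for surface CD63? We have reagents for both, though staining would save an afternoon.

**Best answer:** Most people would worry about overnight toxicity, but your doses already take care of that.

I would ask instead whether your marker is exclusive to the thing you want to count. When it isn't, the behavior of other carriers gets attributed to your target. In macaque cortex, the antibody SMI-32 supposedly identifies pyramidal neurons, yet also stains cells that are probably interneurons, whose receptors can then be assigned to the wrong type.

Your other carriers are vesicles that hold CD63 without being primary granules. They could make an excellent inhibitor look mediocre, and are probably why CD63 can fall only by half when myeloperoxidase release stops altogether. Evidence is thin, but the discrepancy differs between pathways, so it could shuffle your ranking.

Run the ELISA. Pair stimulated and unstimulated wells for every drug and for vehicle, and calculate percent inhibition as 100 × (1 − drug rise/vehicle rise). Rank on the mean of three or more independent experiments. If you also stain the pellets, keep those pairs: signaling knockouts can have reduced resting CD63, and your drugs might lower it too.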